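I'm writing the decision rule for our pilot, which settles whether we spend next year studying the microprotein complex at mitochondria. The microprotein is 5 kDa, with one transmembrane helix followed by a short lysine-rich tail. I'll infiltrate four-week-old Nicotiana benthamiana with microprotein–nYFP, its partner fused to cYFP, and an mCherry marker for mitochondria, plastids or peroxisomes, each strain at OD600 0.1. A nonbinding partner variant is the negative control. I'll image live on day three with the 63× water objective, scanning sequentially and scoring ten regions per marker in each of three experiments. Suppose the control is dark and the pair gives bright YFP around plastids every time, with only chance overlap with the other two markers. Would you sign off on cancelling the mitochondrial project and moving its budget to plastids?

Chlorophyll fluorescence could mimic a plastid signal, but it would also appear in your dark control. Sequential scanning makes mCherry bleed-through unlikely. Mitochondria often sit against chloroplasts, but they are typically 0.5 to 1 µm across, against a resolution near 0.25 µm, and you would have only chance overlap in thirty regions. I would believe that the tagged pair is at plastids.

Whether the native pair goes there depends on what the tag changes. A 5 kDa protein has about 45 residues, roughly 20 of them in the helix. A helix followed by a short basic tail looks like a tail anchor, whose destination depends on helix hydrophobicity, tail charge and closeness to the C terminus. As written, your fusion adds nYFP, typically 155 residues or more, to that very tail. The ribosome tunnel holds only about 35 residues, so the native helix would emerge fully only after translation ends, whereas the tagged helix emerges during it. Mitochondrial and plastid outer membranes distinguish such anchors by fairly subtle features, so rerouting is a real risk.

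Could the partner ensure correct targeting anyway? It might, but nothing given establishes its location, and a soluble partner could simply follow the misplaced anchor. An OD600 of 0.1 is modest, but it does not guarantee native expression per cell. Because reconstituted YFP is essentially irreversible, even a minor misplaced pool could accumulate over three days. Meanwhile, a mitochondrial pool could stay dark if the two YFP halves faced opposite sides of a membrane. The nonbinding control tests binding specificity, and all three experiments share the same fusion, so neither addresses this.

I would not sign off on that result alone. I am confident it is insufficient, though plastids may prove correct. Add a version with nYFP on the microprotein's N terminus, leaving the tail native, and move the budget only if that pair also appears at plastids and not at mitochondria.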